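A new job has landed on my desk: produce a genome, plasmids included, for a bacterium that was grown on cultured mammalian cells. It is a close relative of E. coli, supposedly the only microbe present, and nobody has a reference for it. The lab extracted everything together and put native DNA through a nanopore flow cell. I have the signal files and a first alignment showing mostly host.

What do I actually know about the leftover reads? Only that they didn't align. Host repeats can end up there too, and feeding them to an assembler invites fragmented contigs and imaginary plasmids.

This organism probably has Dam, though I must confirm that. If so, its native DNA carries 6-methyladenine at roughly one site per 256 bases, and the host's doesn't. I can read that label without a genome. I'll skip Dcm, whose calls suffer from basecalling errors.

So I need modification-aware basecalling with MM and ML tags intact. For every leftover read, I'll count Dam sites above 0.8 probability and divide by those either above 0.8 or below 0.2. My opening rule is a denominator of three or more and a fraction of one half or more, adjusted against host reads as negatives. Depth estimates and assembly come afterwards.

The evidence for this is slim, so I'll compare graphs from selected reads, all leftovers and an equally large random draw. I also won't call a small plasmid absent without checking rejects and PCR.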